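A listener lies in a scanner hearing everyday sounds, which are also fed to an artificial network. The layer that best matches a given brain region tends to recur in other listeners. Score the match without reweighting the network's features, however, and a different layer may win.

Calculations on excited hydrocarbons show the same pattern, though its cause there is unknown. One ring can be called aromatic, antiaromatic or neither, depending on the method, despite reassuring diagnostics. Both classifications are steadier within a method than across methods.

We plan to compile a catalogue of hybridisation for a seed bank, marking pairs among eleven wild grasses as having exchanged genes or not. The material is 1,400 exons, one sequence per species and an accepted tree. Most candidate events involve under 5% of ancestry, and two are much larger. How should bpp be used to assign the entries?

This job turns small estimates into firm categories. Wherever that is done under one analytical choice, the categories hide the uncertainty of the choice itself. Here species selection and the gene-flow model take the place of the scoring rule and the quantum method, so curators could receive a confident yes or no that another reasonable analysis would reverse.

With one sequence per species, a decisive result for a few percent can come and go with those two choices, and no species set is proven best.

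1. Launch all-species runs first, halving the loci at random.
2. Test each weak event in triplets, and in sets of about five including the heavily admixed lineages.
3. Fit intermediate and full sets with and without the two large events.
4. Enter "supported" for Bayes factors consistently above 100, "rejected" for those consistently at or below 0.01, and otherwise "unresolved".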